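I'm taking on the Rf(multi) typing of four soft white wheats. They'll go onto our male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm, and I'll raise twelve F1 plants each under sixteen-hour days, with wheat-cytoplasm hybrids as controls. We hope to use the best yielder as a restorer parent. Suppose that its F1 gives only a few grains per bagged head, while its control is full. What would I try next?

I'd have a single cross in which a trait failed, and I'd be tempted to blame the single gene I care about. Yet that cross brings together two whole genomes, and a competent gene can go undetected in a particular pairing. Remaking it would only rebuild the same genotype.

The full control heads would point to the cytoplasm without proving anything about this wheat's 1BS. If I switched parents then, I might lose our best line over an allele that is perfectly normal. In fact, that is the likelier case: after a near-sterile F1, Rf(multi) tends to restore at the ordinary level in the first backcross, still as one copy. The evidence is modest, and the reason isn't known.

Sowing the few selfed grains wouldn't settle it. Pollen without the restorer competes badly in this cytoplasm, so F2 ratios mislead.

Instead I'd put 1RS.1BL maintainer pollen on the F1, so that any intact 1BS in the progeny comes from my candidate. Forty seeds should give about twenty 1B + 1RS.1BL plants, which I'd identify by banding. I'd score their bagged heads alongside a single-dose restorer, the tester and wheat-cytoplasm controls. About 2 seeds per spikelet, matching that restorer, would mean a functional allele, though I'd still test each intended hybrid directly. Continued sterility would call for more backcrosses and another tester before I typed it as nonrestoring.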